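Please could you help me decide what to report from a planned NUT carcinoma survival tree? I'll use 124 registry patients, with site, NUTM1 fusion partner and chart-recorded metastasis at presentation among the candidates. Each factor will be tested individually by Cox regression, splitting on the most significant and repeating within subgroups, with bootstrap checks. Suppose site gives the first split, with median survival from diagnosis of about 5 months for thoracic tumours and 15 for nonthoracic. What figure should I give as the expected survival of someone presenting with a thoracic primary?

I start with what this number measures, which is the time from diagnosis to death among registry patients with a thoracic primary. It includes everything that accompanies that site, such as tumour bulk, resectability and spread.

Could metastasis be producing the split? Thoracic tumours can grow unnoticed, and testing factors individually does not adjust for that. If site had no effect of its own, I could still see 5 versus 15 months, provided metastasis were strongly prognostic and very unevenly distributed. However, metastasis is itself a candidate, and if it explained everything I would generally expect it to win the first split, unless the charts recorded it poorly. More importantly, even complete confounding would not invalidate the figure requested. Someone presenting with a thoracic primary carries that group's chance of already having metastases. Adjustment matters for claiming that site independently worsens survival, which is a different question.

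I also wonder whether choosing the most significant split exaggerates the gap. With no real difference, I would expect a modest split that moved between factors across bootstrap samples. A threefold difference among 124 patients, most of whom are likely to have died during follow-up, is much larger than selection among a handful of factors would usually produce. Any optimism should be small beside that gap.

Finally, a registry may miss people who die before the tumour is recognised, while attracting unusually severe referrals. Those biases would need to be substantial to move the median by several months, and nothing given suggests that, so I would simply name the source population.

I would report a median survival of about 5 months from diagnosis for thoracic primaries in this registry, with its Kaplan-Meier confidence interval and subgroup size. If about half the patients are thoracic, that interval might be roughly 3.5 to 7 months. Call it a median across all presenting stages, since half live longer and a minority considerably longer.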